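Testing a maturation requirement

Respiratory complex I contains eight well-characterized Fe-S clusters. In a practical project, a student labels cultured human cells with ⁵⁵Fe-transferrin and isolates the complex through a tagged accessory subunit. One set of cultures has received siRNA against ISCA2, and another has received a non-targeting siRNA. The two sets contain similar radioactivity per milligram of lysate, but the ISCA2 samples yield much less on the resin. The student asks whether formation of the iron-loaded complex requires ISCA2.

This experiment can be interpreted directly. Caution is needed when the depleted protein belongs to the core assembly machinery, as ISCU2 does. Such cells overload their mitochondria with iron, which may raise resin counts and mask cluster loss, and specificity is then better tested by removing the ligating subunits. ISCA2 acts late in the pathway, and its depletion avoids that overload. The matching lysate counts confirm that these cultures took up comparable amounts of label.

The student should therefore complete the standard analysis. Each resin count is divided by the milligrams of protein applied, and both groups are compared with an unrelated mitochondrial protein carrying the same tag. A reproducible decline toward that background shows that formation of the iron-loaded complex requires ISCA2. Blots of the bait and partner subunits reveal whether assembly has suffered as well.

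The decline does not by itself identify a cluster type, since dependence on a late factor can be indirect. Iron responses to knockdowns are not consistent across laboratories, so the lysate measurement should be repeated for every new cell line.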